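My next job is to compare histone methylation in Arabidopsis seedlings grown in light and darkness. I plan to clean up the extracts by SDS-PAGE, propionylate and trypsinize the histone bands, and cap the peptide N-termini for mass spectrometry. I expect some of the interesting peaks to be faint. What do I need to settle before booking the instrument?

The capping step needs the most thought. I would normally reach for 1% phenyl isocyanate (PIC) for an hour, but that recipe belongs to solution digests. With propionylated histones from a gel, it leaves a sizable share uncapped. Each affected peptide would appear in two forms, making my faint peaks fainter. Mine are plant histones, but they follow that same gel route, so I should use the stronger recipe.

I'll extract with 50% and then 100% acetonitrile, omitting formic acid because I need the amines unprotonated. After concentrating below 3 µl, I'll make the volume up to 9 µl with water and add 1 µl of 1 M triethylammonium bicarbonate for pH 8.5.

PIC is toxic to inhale, so I need the hood. Even improved labeling may be incomplete, so N-terminal PIC stays variable in my search, where I can see any leftovers.

That settles it. I'll freshly mix 5 µl of PIC with 95 µl of acetonitrile, give each sample 3 µl, and allow 90 minutes at 37 °C before acidifying and desalting.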